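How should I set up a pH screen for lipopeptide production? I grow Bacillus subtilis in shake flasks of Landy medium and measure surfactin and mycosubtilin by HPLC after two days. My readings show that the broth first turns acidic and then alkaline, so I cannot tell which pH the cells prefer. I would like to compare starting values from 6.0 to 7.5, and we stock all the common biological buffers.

Most people would match buffers to pKa, choosing MES for the acidic flasks and MOPS for the rest. However, 100 mM MES can itself cut lipopeptide production severalfold, making low pH look falsely poor. Use 100 mM MOPS alone throughout, accept slightly more drift, and record pH, especially in the weakly buffered 6.0 flasks. Evidence across strains is thin, so compare both buffers at one starting pH before adopting MES. Also sample every 12 hours for at least 72 hours, because surfactin can arrive late while mycosubtilin peaks and declines.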